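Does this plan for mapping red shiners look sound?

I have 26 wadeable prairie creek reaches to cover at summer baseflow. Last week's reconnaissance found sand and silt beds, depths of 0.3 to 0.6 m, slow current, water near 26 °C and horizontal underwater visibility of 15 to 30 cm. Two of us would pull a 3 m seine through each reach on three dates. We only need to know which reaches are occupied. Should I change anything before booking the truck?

Book the truck and take the seine.

I would question your gear if you could see a meter or more underwater. In streams like that, a snorkeler often detects open-water minnows two to three times as frequently as a small seine does. Even a slight haze is a poor reason to choose the net, because both methods lose detections as clarity drops. Your visibility, however, is 15 to 30 cm. A shiner would have to be almost against the mask to be identified, so snorkeling has no advantage for you to lose. Capture is the right approach.

Here is how I would run it.

1. Mark out 100 to 200 m at each site, and keep those boundaries for all three dates.
2. Seine all the wadeable habitat you can, using similar effort each time. Identify the catch promptly and release it.
3. Enter a detection or nondetection for every visit separately. The mix of hits and misses at occupied reaches is what tells you how well the net works.
4. Measure clarity, depth, velocity and temperature each time. Murkier or faster water can lower detection even though the fish are still there.
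5. Finish within the season, then fit an occupancy model in which the logit of detection probability depends on those measurements, including depth squared.
6. Use the fitted per-visit probability, p, to calculate (1 − p)^3, the chance that three independent visits all miss a population. If p were 0.5, for example, that would be 12.5%.
7. Repeat the calculation at the lower end of the uncertainty interval for p. Where the risk is more than you can accept, add visits or a second capture method.

On the finished map, label the reaches without a catch as "not detected" and give that risk alongside them.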